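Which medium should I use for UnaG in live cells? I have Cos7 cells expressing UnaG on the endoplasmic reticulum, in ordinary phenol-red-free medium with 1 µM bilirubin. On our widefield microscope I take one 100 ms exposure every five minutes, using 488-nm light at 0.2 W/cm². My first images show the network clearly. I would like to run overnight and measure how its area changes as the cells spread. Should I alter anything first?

Your intensity of 0.2 W/cm², delivered in brief and widely spaced exposures, settles this. Keep your usual air-equilibrated medium.

The medium needs changing when UnaG is used for single-molecule localization under sustained 488-nm light at around 300 W/cm². There, photo-oxidation of bilirubin ends each burst so quickly that many molecules are missed, and prolonged exposure can freeze movement inside cells. Glucose oxidase and catalase, supplied with bilirubin, then slow off-switching about fivefold and protect the cells.

Your light is 1,500 times weaker and is off almost all the time. You are also measuring the combined glow of many molecules, so photons per blink do not limit you. The occasional darkened UnaG can bind fresh bilirubin between frames. A scavenger would only impose a night of oxygen deprivation and acid production.

Maintain temperature, humidity and the carbon dioxide level your medium requires, and shield the bilirubin from room light. Run the time-lapse, segment every frame by the same rule, and confirm that cells spread similarly in a field imaged only at the start and end.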